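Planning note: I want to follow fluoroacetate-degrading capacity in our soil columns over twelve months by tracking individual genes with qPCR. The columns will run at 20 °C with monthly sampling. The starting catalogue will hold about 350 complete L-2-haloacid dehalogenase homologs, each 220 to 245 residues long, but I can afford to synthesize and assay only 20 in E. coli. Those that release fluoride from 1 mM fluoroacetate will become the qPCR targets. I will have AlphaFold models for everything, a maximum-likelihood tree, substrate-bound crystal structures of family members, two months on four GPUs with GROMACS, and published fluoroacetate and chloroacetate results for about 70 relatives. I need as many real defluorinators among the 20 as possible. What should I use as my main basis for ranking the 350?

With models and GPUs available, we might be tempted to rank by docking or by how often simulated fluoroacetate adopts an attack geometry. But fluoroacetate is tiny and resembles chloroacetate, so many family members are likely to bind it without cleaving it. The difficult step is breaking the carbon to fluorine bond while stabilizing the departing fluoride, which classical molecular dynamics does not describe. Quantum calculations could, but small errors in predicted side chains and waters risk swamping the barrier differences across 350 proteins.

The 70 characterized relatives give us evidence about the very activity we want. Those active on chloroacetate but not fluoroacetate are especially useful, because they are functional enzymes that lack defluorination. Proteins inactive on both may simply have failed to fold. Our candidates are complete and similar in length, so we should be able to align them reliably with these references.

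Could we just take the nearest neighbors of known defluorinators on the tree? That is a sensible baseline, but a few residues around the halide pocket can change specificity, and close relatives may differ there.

We therefore need to compare individual residues, and must decide how much of the protein to include. Using only the pocket would reduce overfitting to 70 examples, but it would give identical scores to enzymes with identical pockets, even if only one of them released fluoride. We can restrain a model that has too many positions, whereas no tuning recovers a position we have left out.

Nothing in the catalogue tells us which cost is greater. It took experiments to find that a matching active site is not enough, and that defluorination depends partly on residues elsewhere, notably at the C-terminus. The ragged alignment ends that we might ordinarily trim should therefore stay in.

We should rank the 350 by a classifier trained on the full-length sequences of the assayed defluorinators and nondefluorinators. A random forest on all variable columns of a structure-guided alignment is a reasonable choice. Before ordering, we should hold out whole groups of related reference enzymes and compare its predictions with a pocket-only score, which cheaply checks whether the extra positions help beyond close relatives. We then fill the 20 slots with high scorers, avoiding near duplicates. Support for this approach is still narrow, so we cannot promise a particular hit rate.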